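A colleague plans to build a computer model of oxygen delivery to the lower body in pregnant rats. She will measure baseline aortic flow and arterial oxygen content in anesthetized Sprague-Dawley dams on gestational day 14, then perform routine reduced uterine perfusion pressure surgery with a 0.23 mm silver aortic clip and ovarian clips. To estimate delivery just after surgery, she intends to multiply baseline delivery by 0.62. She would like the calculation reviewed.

The 0.23 mm gap does not fit that multiplier. At placement, it cuts downstream aortic flow by about 85%, so assuming the familiar 35–40% overstates delivery through the aorta roughly fourfold. She should record downstream flow with a probe for ten minutes before and five after clipping, then multiply the clipped flow by arterial oxygen content. If she wants the milder restriction, about 0.43 mm is a starting guess drawn from practice, to be adjusted by probe with blood pressure rechecked. With her present clip, she should drop 0.62 and use measured flow.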